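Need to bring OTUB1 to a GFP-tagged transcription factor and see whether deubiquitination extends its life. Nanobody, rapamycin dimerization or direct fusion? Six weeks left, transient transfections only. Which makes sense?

Use the nanobody. Your target already carries GFP, so it needs just one round of cloning. Fuse full-length OTUB1 to the GFP nanobody through a flexible linker of 10 to 15 residues, in both orientations, with a coexpressed mCherry marker.

Make the C91S fusion, nanobody alone and untethered OTUB1 at the same time. C91S matters especially because OTUB1 also blocks ubiquitination by inhibiting E2 enzymes, so stabilization alone doesn't prove deubiquitination. The nanobody itself can also change GFP brightness.

Build the nanobody constructs with a weakened binder too (R35Q in vhhGFP4). A tightly tethered DUB can stabilize its target even when dead, beyond what nanobody alone does, hiding the catalytic effect. Weakening may not suit your target and won't remove E2 inhibition, so pilot both and keep whichever best separates active from C91S.

Allow two weeks for cloning, then pilot in 293T cells with about 500 ng DNA per well of a 24-well plate, at target to effector ratios of 1:1 and 1:3. Read by flow at 24 to 48 hours and check that the fusion reaches the nucleus. For lifetime, add 50 to 100 µg/mL cycloheximide and blot at 0, 1, 2, 4 and 8 hours, in three independent experiments. Finish with a denaturing GFP pulldown blotted for K48 ubiquitin.

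While cloning, confirm that the tagged factor is short-lived and accumulates after four hours in 10 µM MG132. OTUB1 prefers K48 chains, so a USP21 catalytic domain fusion is a useful broader positive control.

Rapamycin dimerization is better for acute timing, but needs both partners recloned and inhibits mTOR. Direct fusion is the fallback if recruitment fails, though it can alter turnover by itself.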